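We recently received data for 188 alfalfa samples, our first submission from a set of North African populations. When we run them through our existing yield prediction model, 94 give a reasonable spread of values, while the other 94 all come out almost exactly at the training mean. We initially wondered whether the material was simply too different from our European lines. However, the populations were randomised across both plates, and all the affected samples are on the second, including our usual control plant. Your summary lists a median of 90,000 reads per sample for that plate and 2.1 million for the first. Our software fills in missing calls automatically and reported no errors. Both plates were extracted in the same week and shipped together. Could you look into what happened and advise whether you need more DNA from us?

Please don't send more DNA yet. This looks like a technical failure of the second plate, and we should first check whether it can be repeated from the material you already supplied.

That plate received only about 4% of the reads per sample of the first, which would leave most markers uncalled. Your software has very likely filled the gaps with average genotypes, so every sample is predicted at the training mean without triggering an error. Your randomisation and the affected control rule out North African origin as the explanation. Please set those 94 predictions aside.

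There are three likely causes for us to check, in this order:

- The plate's library may have been under-represented in the sequencing pool. If its concentration and fragment sizes are normal, we can re-pool and resequence without new DNA.
- Library preparation may have failed across the plate. A weak library or abundant adapter dimer, despite good input DNA, would mean remaking it from the remaining extract.
- The DNA may have been compromised by an extraction batch problem or a failed seal, which can affect just one plate in a shipment. Fluorometric readings and a gel on a dozen wells from each plate, plus a test digest or PCR for inhibitors, should show this. Inhibitors can often be cleaned up, but degraded DNA needs replacing.

We would only need more DNA if the remainder is poor or insufficient. In case it is, please keep any backup extracts or leaf tissue frozen.

Meanwhile, you can confirm the diagnosis by comparing missing calls per sample between plates before imputation. For future runs, I suggest flagging samples with more than about 20 to 30% missing at your model's markers, adjusted to what is normal for your assay. The first plate's genotypes should be usable now, although the accuracy of a European-trained model in these populations still needs checking against field yields.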